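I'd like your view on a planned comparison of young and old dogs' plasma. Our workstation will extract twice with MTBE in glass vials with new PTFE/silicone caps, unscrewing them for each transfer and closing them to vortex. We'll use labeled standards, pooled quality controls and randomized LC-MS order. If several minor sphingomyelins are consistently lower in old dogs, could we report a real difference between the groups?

Shaking a strong solvent against a faced seal can contaminate an extract, but it takes a breach in the facing to expose the material behind. Robots that work through the cap supply that breach. Their needles fracture the PTFE, and MTBE extracts polysiloxanes that can suppress weak lipid signals. Those systems need plain PTFE discs, with a conical side-port needle to limit coring.

Your workstation takes the caps off, so nothing punctures them and the splashing solvent meets unbroken PTFE. Keep the PTFE/silicone caps and run the extraction as planned. Normalize to your standards, apply your usual quality criteria and correct for multiple testing. If the decrease holds, report it as a difference between the age groups.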